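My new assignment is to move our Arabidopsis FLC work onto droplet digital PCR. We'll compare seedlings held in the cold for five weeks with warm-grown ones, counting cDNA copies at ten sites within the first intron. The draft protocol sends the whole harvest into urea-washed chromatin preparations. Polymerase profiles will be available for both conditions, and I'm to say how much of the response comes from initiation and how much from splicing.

A quick analysis would take a flat cold/warm chromatin ratio to mean that only initiation changed. In this intron, chromatin can show no slope even when the total RNA ratio rises toward the 3' end, and counting droplets won't alter that. Lariats lingering on chromatin are one unproven explanation.

1. I'll split each harvest and assay all ten sites in total RNA as well as chromatin. Five weeks suits the steady-state calculations, as the first hours of cold would not.

2. Before taking ratios, I'll calibrate warm total RNA against genomic DNA. If it falls 5' to 3', lariats are degraded faster than polymerase moves, cancellation is unlikely, and a 3'-rising total RNA ratio means slower splicing at unchanged speeds. If it is flat or rises, I must let the lariat gradient offset the nascent one. Skipping this could reverse my answer.

3. From the polymerase profiles, I'll divide counts between −150 and +400 bp of the first major polyadenylation site by the remaining gene-body counts. For constant termination dwell time, this index's fold change estimates the speed change.

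4. I'll fit both ratio profiles jointly for changes in initiation F and splicing rate ks:

   S(x) = F × [(L − x)/v + 1/ks + f × x/kd]

   Position is x, intron length L, elongation speed v and lariat degradation speed kd. The lariat fraction f equals 1 in total RNA and is fitted for chromatin, shared between warm and cold.

5. I'll run versions with chromatin f at zero, f free, and kd free to change. If cold slows degradation, fixing kd would exaggerate a splicing increase and could mimic retention. I expect the ks change to be uncertain by a third to a half.

6. I'll measure spliced/unspliced ratios and mRNA half-lives in both conditions. Multiplying each ratio by ln 2/half-life gives the splice-site cleavage rate.

If both fractions' ratios are flat and cleavage is unchanged, I'll report initiation alone. If all the fits and the cleavage estimate point the same way, I'll report altered splicing.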